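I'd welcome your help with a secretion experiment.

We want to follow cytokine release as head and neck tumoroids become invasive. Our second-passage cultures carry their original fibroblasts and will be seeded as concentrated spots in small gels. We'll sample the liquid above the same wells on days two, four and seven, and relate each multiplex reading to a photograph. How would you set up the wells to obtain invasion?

Repeated sampling only works if the culture's housing stays comparable throughout. Yours has inhabitants that can pull it apart, and a scaffold rich in fibres gives contractile cells the purchase to do so.

I would therefore resist the customary addition of collagen I. It probably activates the fibroblasts to pull through integrins, and the gel can collapse at around five days. Your last sample would then come from a wrecked culture, and you might credit invasion with changes caused by compaction or damage.

Keep the matrix to pure Matrigel, at 4 mg/mL, and induce invasion from the liquid side. Take medium from cancer-associated fibroblasts at 80–90% confluence, centrifuge it, pass it through a 0.22 µm filter and freeze a single pooled batch. Feed one part of this with one part complete Endothelial Cell Growth Medium 2. Both bring signalling proteins of their own, so keep the interval between feeding and sampling fixed, and measure your background in cell-free Matrigel wells given the same 1:1 mixture.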